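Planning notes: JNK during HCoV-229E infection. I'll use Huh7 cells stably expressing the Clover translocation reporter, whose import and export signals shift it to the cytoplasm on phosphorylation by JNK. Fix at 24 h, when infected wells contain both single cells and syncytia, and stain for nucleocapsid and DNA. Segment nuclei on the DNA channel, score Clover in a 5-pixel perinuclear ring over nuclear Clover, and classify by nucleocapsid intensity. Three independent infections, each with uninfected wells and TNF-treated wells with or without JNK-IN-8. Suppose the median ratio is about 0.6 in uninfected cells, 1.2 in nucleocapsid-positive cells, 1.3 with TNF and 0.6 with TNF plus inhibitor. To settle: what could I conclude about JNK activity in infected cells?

Translocation reporters were developed in intact, single cells, and they rely on working nuclear transport and a ring that samples cytoplasm. Syncytia could strain both assumptions. Fusion alone, however, should have little effect, because each nucleus still sets its concentration ratio through import and export rates, regardless of how much cytoplasm it shares. Rings overlapping clustered nuclei would pull the ratio towards one, and rounding could blur the compartments similarly. Leaky nuclear envelopes would also drive it towards one.

To explain a median of 1.2, these distortions would have to affect most infected cells and produce apparent nuclear exclusion nearly matching TNF. That is unlikely, and it can be checked in the existing images by scoring flat, mononucleated infected cells separately. The TNF controls establish that the reporter responds to JNK in this line, although they do not directly test specificity during infection.

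The reasonable conclusion is that JNK activity is raised in nucleocapsid-positive cells at 24 h, giving a reporter response close to that with TNF. The doubled ratio does not mean doubled kinase activity, and it does not show that the virus needs JNK. Adding JNK-IN-8 to infected wells for the last hour or two would confirm the attribution, with the ratio expected to fall towards 0.6.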